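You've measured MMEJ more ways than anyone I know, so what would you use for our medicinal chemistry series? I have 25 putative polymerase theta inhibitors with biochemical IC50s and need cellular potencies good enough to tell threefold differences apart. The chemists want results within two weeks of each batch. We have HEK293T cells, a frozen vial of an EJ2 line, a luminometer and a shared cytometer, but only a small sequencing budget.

I'd use a transfected, linear NanoLuc MMEJ reporter in your HEK293T cells. Substrates of this kind, such as the Artios design, have resected ends with short terminal microhomologies, depend strongly on polymerase theta, and read out within a day. Allow a few weeks for initial setup, after which a batch should fit within two.

1. Make one large, quality-checked substrate batch, following the published design.
2. Transfect cells in bulk with substrate and a firefly control plasmid, then dispense about 20,000 per well into 96-well plates already containing compound. Joining starts quickly, so late dosing loses inhibition.
3. Run ten-point, threefold dilutions from 10 or 30 µM in duplicate, with constant DMSO. Read both luciferases at 24 hours.
4. Include vehicle and a reference inhibitor such as ART558 on every plate. Establish the floor once with POLQ knockout cells if available.
5. Fit the NanoLuc to firefly ratio and average log IC50s from three independent days. A between-run standard deviation of 0.2 log or less should resolve threefold differences.

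Flag falling firefly signals, and counterscreen with intact NanoLuc to catch luciferase inhibitors. Keep serum constant, because protein binding shifts potency.

Save EJ2 for chromosomal confirmation of the best few, since its low signal and partial theta dependence make ranking difficult. Run each compound and vehicle with and without I-SceI, because an occasional compound raises GFP without the nuclease, which can hide inhibition. If background rises appreciably, treat that EJ2 result as confounded and rely on the NanoLuc assay and sequencing. Spend the sequencing budget on microhomology deletions at one Cas9 site for your leads.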